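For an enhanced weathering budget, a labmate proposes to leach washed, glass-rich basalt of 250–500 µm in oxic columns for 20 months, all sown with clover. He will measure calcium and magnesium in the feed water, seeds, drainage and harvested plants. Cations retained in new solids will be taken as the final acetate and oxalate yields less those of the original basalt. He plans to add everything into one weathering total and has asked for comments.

The retention term would undermine the total. Basalt like this gives smaller extracts after 20 months than at the outset, even when well washed, so his retained cations can come out below zero. The extracts are also generally about ten times drainage and biomass combined. A 10% shift in their baseline can therefore rival everything else he measures. Raw final yields cannot stand in for retention either, as the reagents attack some of the basalt itself.

He should track the baseline with triplicate extractions and reagent blanks on day zero, after several months and at the finish. A decline rules out a fixed baseline, although its absence does not establish one. Given a decline, replicated clover-free columns of the same age are the first comparison worth attempting, and they would show only how clover shifts the extractable pools.

I recommend abandoning the single total. He should list the two extractable pools on their own, and give cumulative drainage plus plant uptake, minus feed and seed inputs, as a minimum for cation release.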